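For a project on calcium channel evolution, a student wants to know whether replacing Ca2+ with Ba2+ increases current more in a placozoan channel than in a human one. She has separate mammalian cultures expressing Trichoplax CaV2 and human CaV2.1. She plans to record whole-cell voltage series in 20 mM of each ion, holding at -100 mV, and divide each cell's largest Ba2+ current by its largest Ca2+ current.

**Question 1. Why could ordinary voltage steps give her a misleading species difference?**

A ratio is meaningful only if both amplitudes are reproducible. Trichoplax CaV2 gives steady Ca2+ currents at 30 s intervals, but its Ba2+ currents diminish with each pulse, even when rests at -100 mV last 60 s. The Ba2+ curve is distorted, and her numerator depends on stimulation history. The unstable ratio can be around four, whereas the stabilized value is roughly 1.5, much like that of the human channel. She could mistake a protocol effect for a large difference in permeation.

**Question 2. How should she collect the data?**

She should precede every test step with 50 ms at -200 mV, which stops the decline. Each sweep starts with a short baseline at -100 mV, delivers that prepulse, and passes directly to a test potential between -50 and +80 mV. A 200 ms test is a reasonable first choice for capturing the peak. The cell then rests at -100 mV for 30 s.

Both channels get this waveform in both ions. She should begin with cells carrying about 100 pA in Ca2+, which limits voltage error when Ba2+ enlarges the current. She can then divide the maximum of each Ba2+ curve by the maximum of the same cell's Ca2+ curve.

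**Question 3. What would show that the procedure is working?**

She should plot peak amplitude against pulse number for repeated steps to +10 mV, with and without the prepulse, for each channel and ion. The Trichoplax Ba2+ series should become level, while the other three combinations should be unaffected. Leak should stay steady too, since -200 mV can damage a seal. Loss that affects both ions or outlasts the treatment probably has another origin. These controls establish stability, but the mechanism remains unknown and the settings have not been shown to be optimal.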